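Anyone who uses morpholinos, molecules that make cells skip a segment of RNA, would expect their effect to peak within days. In mature lab-grown retinal tissue it can instead build for weeks, possibly because entry and RNA turnover are slow. A prompt measurement makes a useful molecule look useless.

The trouble is general: an effect still gathering strength reads as absent if we look when faster systems would have finished.

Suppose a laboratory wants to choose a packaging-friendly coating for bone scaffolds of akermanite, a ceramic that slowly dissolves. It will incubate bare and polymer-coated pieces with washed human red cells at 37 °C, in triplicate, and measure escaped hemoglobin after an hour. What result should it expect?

Probably a reassuring tie. The scaffold, like the morpholino, goes on acting after the customary measurement, and the laboratory could wrongly decide that every option is harmless.

Such scaffolds can look equally benign at one hour, yet by 24 hours range from almost no lysis to roughly a third of the cells. Continuing changes in the liquid's chemistry are the likely reason.

Unlike retinal tissue, though, washed red cells cannot wait for weeks, and deteriorate even overnight. So prepare separate tubes for 1 and 24 hours, each time with its own saline and fully lysed controls and cell-free scaffold blanks. Choose the coating from the 24-hour values.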